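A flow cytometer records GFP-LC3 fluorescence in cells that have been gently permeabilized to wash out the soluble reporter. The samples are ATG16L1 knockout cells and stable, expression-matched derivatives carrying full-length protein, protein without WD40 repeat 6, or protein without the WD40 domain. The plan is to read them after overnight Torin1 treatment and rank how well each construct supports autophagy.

Retained fluorescence, M, approximates membrane-bound LC3. It changes as dM/dt = P − D, where P is lipidation and D is signal loss. Bafilomycin blocks lysosomal loss, so for equal, short exposures:

Flux(t) ≈ M(t, with bafilomycin) − M(t, without it).

If P is nearly zero, bafilomycin has nothing to preserve. Expect this without repeat 6. Seven repeats form one closed propeller, and breaking it can disable even FIP200 binding, whose site lies elsewhere. Failure therefore reveals nothing specific about that repeat.

If P merely rises late, flux may eventually approach normal. Expect this milder defect, a lag of several hours, without the whole domain. An overnight reading can miss the lag, while an early reading alone confuses slow with inactive. It follows that you should measure at 0, 1, 3, 6, 12 and 24 hours.

Stimulated flux also cannot establish basal degradation, which may be knockout-like. Label with azidohomoalanine for 18 hours, chase for two, and compare untreated lines directly 12 hours later. Greater retention means slower turnover.

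Support is narrow and reports conflict, so test these predictions against your own controls.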